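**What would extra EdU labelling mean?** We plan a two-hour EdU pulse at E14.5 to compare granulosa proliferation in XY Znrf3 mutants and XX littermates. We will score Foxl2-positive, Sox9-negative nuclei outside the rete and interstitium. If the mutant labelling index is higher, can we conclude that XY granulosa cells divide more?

**Best answer:** You would be assigning a behaviour to a cell type selected by one rule. When other cells qualify, their behaviour gets attributed to it. In flies, a sleep drop blamed on brain neurons can probably come from nerve cord cells reached by the same genetic tool.

Your mutant pool includes expanded, feminised supporting-like cells, which apparently extend beyond the rete. A higher index could therefore reflect a different mixture, with granulosa proliferation unchanged.

Add Pax8, counting even faint signal above negative-control background, since Foxl2-rich supporting-like cells express little. Calculate separate indices for Pax8-positive and Pax8-negative cells. No known marker separates the types cleanly, so treat even the latter index as provisional until single-cell RNA sequencing confirms identities and lets you compare cell-cycle states within each.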